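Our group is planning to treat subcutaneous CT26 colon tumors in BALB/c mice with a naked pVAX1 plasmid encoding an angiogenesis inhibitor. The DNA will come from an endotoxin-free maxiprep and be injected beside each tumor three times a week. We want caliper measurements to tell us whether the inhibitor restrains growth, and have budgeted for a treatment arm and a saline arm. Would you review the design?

Above all, add an arm receiving empty pVAX1, purified and dosed exactly like the construct, and make it the primary comparison. Saline cannot separate the inhibitor's effect from that of the DNA preparation.

In C57BL/6 mice, peritumoral empty pcDNA3.1 from the EndoFree kit slows established B16F10 melanoma despite endotoxin readings under 0.1 EU/ml. After additional Triton X-114 extraction, it does very little. Whether pVAX1 behaves similarly in CT26 is unproven, so keep saline and check your empty vector's growth curve against it.

If the vector slows growth, try repurification before blaming CpG motifs:

1. Using endotoxin-free solutions, adjust DNA to 0.8 mg/ml in TE and add pH 5.2 sodium acetate to 0.3 M.
2. Vortex with 0.03 volumes of TE-equilibrated Triton X-114.
3. Allow 15 minutes on ice and ten at 37°C, then spin for two minutes at 400 × g at room temperature.
4. Collect the top phase and extract it twice more.
5. Precipitate with isopropanol, wash with 70% ethanol, and redissolve.

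Budget for three arms, and apply any cleanup to both plasmids.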